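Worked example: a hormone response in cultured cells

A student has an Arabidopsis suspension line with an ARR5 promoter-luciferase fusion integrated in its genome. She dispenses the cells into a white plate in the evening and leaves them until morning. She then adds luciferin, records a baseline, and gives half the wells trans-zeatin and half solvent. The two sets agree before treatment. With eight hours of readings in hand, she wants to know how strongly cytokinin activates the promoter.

An overnight wait matters in freshly transfected suspension protoplasts. There, luciferase made from the plasmid builds a background that can hide most of the induction, although endogenous genes still respond. Such cells should receive luciferin about 6 hours after transfection and hormone an hour later.

This student's reporter, however, is stably integrated. No transfection has started a burst of expression, so that schedule does not apply and her procedure stands. She should integrate each curve after treatment, then report the treated area divided by the mock area, along with their difference.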